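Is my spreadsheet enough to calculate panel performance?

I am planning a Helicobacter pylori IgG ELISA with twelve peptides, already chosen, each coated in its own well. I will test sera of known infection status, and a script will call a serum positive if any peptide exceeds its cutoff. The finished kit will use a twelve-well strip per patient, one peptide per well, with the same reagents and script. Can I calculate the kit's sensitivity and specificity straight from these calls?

Yes, the ordinary calculation is right for your design.

Separate-well readings can mislead when the finished assay puts the peptides together in one well at a fixed, saturating total. A serum then typically gives less signal than on its best peptide alone, and some positives drop out. The outcome depends on whose assay you look at, so someone making that kit should start with the strongest peptides and compare the mixture, under its own cutoff, against separate wells on the same sera.

Your kit keeps one peptide per well. Only the numbers are combined, and that cannot alter antibody binding. You will be evaluating the very format that patients get.

Here are the steps.

1. Set aside known negative sera for choosing cutoffs, separate from the sera used to assess performance.
2. Choose the twelve cutoffs with the whole panel's specificity in mind. Every well is another chance for a false positive, so the panel can be less specific than any one peptide.
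3. Freeze the cutoffs and the script.
4. Run the evaluation sera under the kit's protocol, blind to infection status. They should represent your intended patients, including weak responders.
5. Give each serum one call, which is positive if at least one well exceeds its cutoff.
6. Calculate sensitivity as the number of infected people called positive divided by all infected people tested.
7. Calculate specificity as the number of uninfected people called negative divided by all uninfected people tested.
8. Attach a binomial confidence interval, such as the Wilson interval, to each proportion, using people as the unit of counting.

You need no additional coating experiment or adjustment for lost signal. Go ahead with the spreadsheet, and report those two proportions as the performance of the twelve-well kit.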